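An analyst sorting neurons by their responses would naturally assume that the best-scoring grouping reveals how many task variables they encode. That count tends to be low, probably in part because groups tracking similar variables blur into one.

In hyperexcitable fly synapses, a spontaneous electrical event is often read as one packet of transmitter, but probably contains several. Dividing a stimulated response by this inflated unit yields too few packets. The mechanisms differ, but each analysis mistakes several for one.

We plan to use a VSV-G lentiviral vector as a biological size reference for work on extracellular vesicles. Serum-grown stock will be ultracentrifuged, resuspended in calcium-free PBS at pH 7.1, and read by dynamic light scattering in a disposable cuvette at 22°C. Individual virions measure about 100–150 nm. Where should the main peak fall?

Predicting from the individual requires individuals to stay apart, since anything unresolved is reported whole. Virions travelling together resemble the merged neural groups or the combined packets. The diameter will read high, and we could blame a sound instrument.

Expect about 400–500 nm, a figure particular to this vector and resting on limited evidence. It self-aggregates when serum is scarce, despite neutral pH and no calcium. Unlike statistical groups, these clusters can be physically separated.

1. Calibrate with certified beads instead.
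2. Read the vector unfiltered.
3. Add serum in steps up to 10% at several vector dilutions, staying below pH 7.4. Expect a shift towards 60–100 nm, overlapping serum's own particles.
4. Run serum blanks, and confirm dispersal by checking that the vector signal survives 0.2 µm filtration.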